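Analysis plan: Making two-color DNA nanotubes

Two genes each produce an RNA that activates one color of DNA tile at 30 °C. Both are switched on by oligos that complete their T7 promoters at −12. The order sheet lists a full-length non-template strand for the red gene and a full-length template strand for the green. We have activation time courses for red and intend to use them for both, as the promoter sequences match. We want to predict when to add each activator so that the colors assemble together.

Rebuild the green gene with a continuous non-template strand before scheduling the additions, and let its activator complete the template strand. As ordered, green has a non-template nick and may take roughly twice as long as red, whose template nick permits nearly intact speed. Borrowing red's kinetics would therefore predict mixing where red could actually assemble first. That ratio is too uncertain to serve as a fixed correction. After rebuilding, measure each color's half-response time with the same enzyme batch, and offset the additions by any remaining difference.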